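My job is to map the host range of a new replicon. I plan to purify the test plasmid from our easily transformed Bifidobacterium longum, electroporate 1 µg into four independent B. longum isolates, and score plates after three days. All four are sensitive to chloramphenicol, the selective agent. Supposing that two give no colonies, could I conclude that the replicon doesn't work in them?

Background resistance would be the usual worry, but all four isolates are sensitive.

What bothers me is that the DNA carries one strain's identity marks and must pass inspection in four others. Such defences vary within a species, so borrowed marks may cover none of the right places. They can even add to the damage, probably by drawing enzymes that attack marked DNA.

Here the marks are the donor's methylation, and the inspection is each isolate's restriction system. A plasmid destroyed on entry leaves the same empty plate as one that cannot replicate, so I would risk reporting too narrow a host range.

I can't count on even partial protection, because methylation from a same-species donor can make transformation worse than no methylation. This donor neither derives from the isolates nor has a verified match to them. I'll check the construct in a cloning strain, retransform it into dam⁻ dcm⁻ E. coli, and purify it there. Unmethylated DNA can still be cut, so blanks will remain provisional. Each isolate will get 1 µg of the test plasmid and, separately, a plasmid known to replicate in it, also prepared in dam⁻ dcm⁻ cells.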